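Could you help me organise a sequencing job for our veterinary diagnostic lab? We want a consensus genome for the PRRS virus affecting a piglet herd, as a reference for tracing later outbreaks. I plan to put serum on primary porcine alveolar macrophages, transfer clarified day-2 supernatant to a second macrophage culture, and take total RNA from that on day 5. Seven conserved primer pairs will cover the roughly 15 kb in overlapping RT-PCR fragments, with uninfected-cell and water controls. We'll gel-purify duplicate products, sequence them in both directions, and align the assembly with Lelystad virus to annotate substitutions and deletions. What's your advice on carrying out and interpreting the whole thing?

Following the virus from serum to sequence, the first place it could change is in culture. A deletion would have to arise and take over, or expand from a minority, within two short passages. That is mainly a concern with prolonged passage or adaptation to lines such as MARC-145. Primary macrophages are the natural host cell, so I would expect at most a few consensus substitutions. Field strains commonly carry deletions, particularly in nsp2 and the ORF3/ORF4 overlap.

Amplification could also leave something behind. Gel purification can discard a second genuine length variant, and a mixed infection could give a mosaic assembly if different primers favour different strains. That requires a substantial second population, which would usually show as extra bands, double peaks or disagreeing overlaps. Look for those, and record any live vaccine use. Subgenomic RNAs in the total RNA carry the same underlying sequence and should not mislead you.

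Your plan should give a sound reference, so go ahead. Use serum from acutely affected piglets and retain an aliquot, use PRRSV-negative donor macrophages, and amplify with a proofreading polymerase. Fragments of over 2 kb will need internal primers for Sanger sequencing. Trim primer sequences, and report the genome ends as undetermined unless you add RACE. Confirm that the virus is PRRSV-1 before annotating against Lelystad, and compare it with vaccine and recent local sequences too. Read well-supported deletions as features of the herd's virus, with a short RT-PCR on the retained serum available to confirm any you want as tracing markers.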